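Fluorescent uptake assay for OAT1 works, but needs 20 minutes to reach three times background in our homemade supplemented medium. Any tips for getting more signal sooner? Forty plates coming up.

Try running uptake in HBSS with calcium, magnesium and 10 mM HEPES, pH 7.4, at 37°C, after two washes. Your medium is the likeliest limitation, since serum or albumin binds dye, phenol red competes for OAT1, and riboflavin adds background. Millimolar supplements carrying carboxylates may also compete, even if they bind weakly, because they far outnumber the dye. Titrate any you must keep against plain buffer at matched pH. Finish with three quick cold washes.

If you need more, preload with 0.5 to 1 mM glutarate for 30 minutes to drive exchange, then wash well, because external glutarate competes. If you're using fluorescein, try 6-carboxyfluorescein at about 5 µM, staying near or below Km for inhibitor screening. Lysing in 0.1 M NaOH brightens either dye.

Before the forty, run one plate comparing medium, buffer and preloading at 2, 5 and 10 minutes, with and without 1 mM probenecid. Choose the shortest time in the linear range with Z′ above 0.5.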